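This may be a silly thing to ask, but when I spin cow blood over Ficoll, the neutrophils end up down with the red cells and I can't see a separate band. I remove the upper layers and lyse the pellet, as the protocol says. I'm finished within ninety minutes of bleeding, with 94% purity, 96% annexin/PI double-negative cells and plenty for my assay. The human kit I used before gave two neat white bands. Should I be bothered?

No, that's exactly what should happen. Neutrophils are denser than Ficoll, so they travel down with the red cells, and lysing the pellet is a standard way to recover them from cow blood. Your human kit probably used a different density medium designed to hold granulocytes in a second band, and those often transfer poorly to cattle.

Getting 94% purity and 96% healthy cells within ninety minutes is a good preparation, so keep your protocol. Just keep the lysis time consistent, and glance at a stained cytospin when you use a new cow, since eosinophils end up in the same pellet and their numbers vary between animals.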